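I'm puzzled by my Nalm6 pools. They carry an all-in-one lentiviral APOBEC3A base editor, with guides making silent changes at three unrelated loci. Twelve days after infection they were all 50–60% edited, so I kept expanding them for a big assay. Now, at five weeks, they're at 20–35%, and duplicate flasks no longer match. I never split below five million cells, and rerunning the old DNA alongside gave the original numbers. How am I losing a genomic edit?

You're most likely losing the edited cells as others outgrow them. APOBEC3A editors can cause DNA damage and RNA editing, and the cells expressing the most editor are both the most edited and the slowest growing. Cells with weak, silenced or absent editor then take over. The same decline with three unrelated silent edits points to the editor itself.

Your rerun makes assay drift unlikely, and five million cells should prevent a passaging bottleneck. The flasks can still diverge if a few fitter clones dominate each one.

I'd check these in order:

1. Measure vector copy number in the day-12 and week-five DNA by ddPCR or qPCR, with assays for both the deaminase and the marker. Loss of both suggests that untransduced or low-copy cells took over, while loss of the deaminase alone suggests deleted vectors. Tighter initial selection helps with untransduced cells, but won't remove deletions.
2. Compare Cas9 protein with an early freeze, if you have one. Less protein with unchanged copy number indicates silencing or selection for low expressers. Drug resistance alone doesn't prove that the editor is still there.
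3. To confirm toxicity, follow fresh infections mixed with parental cells for two to three weeks, comparing active and deaminase-dead editors with a nontargeting guide. Faster loss of the active editor implicates the deaminase.

For the big assay, I'd infect more cells at the start, select promptly, and use them around days 10 to 14. Freeze aliquots then, and genotype on the day of the assay. An early vial with minimal expansion would also work. I wouldn't use the current pools, because reselection may not restore editing and won't undo clonal skew.

If you need weeks of expansion, electroporate editor mRNA with synthetic guide, or use a short pulse of an inducible editor, so the edit is no longer tied to an ongoing growth cost. Several independently verified clones are the fallback if you need nearly complete editing.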